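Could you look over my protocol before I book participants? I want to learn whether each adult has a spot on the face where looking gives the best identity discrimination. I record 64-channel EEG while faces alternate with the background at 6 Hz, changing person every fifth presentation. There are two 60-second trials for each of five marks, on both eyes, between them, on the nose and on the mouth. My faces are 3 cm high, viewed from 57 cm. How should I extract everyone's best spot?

Make your faces at least 6.7 cm high before you book anyone. At your distance, that raises them from 3° to about 6.7°, where detection stops improving much. With your present images, the identity signal would be so feeble that around six people in seven would fail at one mark or more. Noise could then masquerade as preference.

Keep all five marks, placing the one between the eyes just below the nasion. That is also your fallback if sessions must shrink to one mark, although its benefit is not firmly established.

Next, establish detection. Pick the identity-change harmonics from the group spectrum, skipping 6 Hz and its multiples, then sum them over pooled occipitotemporal channels for each person and mark. Subtract the mean of about 20 nearby bins and divide by their SD, having excluded the immediate neighbors and two most extreme values. Require a score above 1.64.

Compare marks only once most people pass at all five. Flag a favorite when its baseline-corrected amplitude exceeds that person's median by 2.5 scaled median absolute deviations, and believe it only if it returns in another recording.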